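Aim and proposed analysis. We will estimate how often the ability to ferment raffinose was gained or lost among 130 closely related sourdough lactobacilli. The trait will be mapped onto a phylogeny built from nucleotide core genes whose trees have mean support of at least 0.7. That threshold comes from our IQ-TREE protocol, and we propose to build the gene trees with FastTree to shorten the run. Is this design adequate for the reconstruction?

The threshold was set for IQ-TREE but would be applied to FastTree's scores. Among close relatives in the Stenotrophomonas group, those scores can be so much higher that the filter passes nearly all core genes. We treat this as a risk for lactobacilli, where an unintended gene set could alter the tree on which gains and losses are counted.

We therefore amend the design. Gene trees will be estimated in IQ-TREE with ModelFinder, `-fast` and SH-aLRT. A locus will qualify when its mean internal support, divided by 100, is at least 0.7. Before mapping the trait, we will inspect the proportion retained and record it with the program and threshold. Retention of almost all loci will indicate little filtering, while low retention will not be taken as evidence of accuracy.

Should computing limits require FastTree, we will first analyse 40 loci with both programs and compare ranks and pass decisions on a common scale. Unless FastTree is confirmed to make the same selections, the reconstruction will use the loci chosen by IQ-TREE.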